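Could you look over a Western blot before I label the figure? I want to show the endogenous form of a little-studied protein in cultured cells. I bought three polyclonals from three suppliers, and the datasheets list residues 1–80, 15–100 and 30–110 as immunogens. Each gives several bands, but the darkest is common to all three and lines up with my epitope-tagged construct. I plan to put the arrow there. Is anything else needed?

Hold off on the arrow until you have tested every plausible band against depletion, including faint ones below your favorite. All three immunogens contain residues 30–80, so the antibodies may share a cross-reaction regardless of who sells them. An abundant off-target can outshine a scarce target, and a tag can slow your construct enough to put it level with that wrong band.

1. Obtain an antibody against an unrelated region, such as the C-terminus.
2. Load tagged, untagged and empty-vector transfections in adjacent lanes, and probe for the protein itself. The untagged product marks the expected position.
3. Choose cells rich in the mRNA, so that weak antibodies have a chance.
4. Most importantly, compare equal amounts of parental and knockout or knockdown lysate with all four antibodies. Confirm the depletion yourself, for example by RT-qPCR.

The arrow belongs on the band that fades on depletion, is seen from both ends of the protein and migrates with the untagged product. Mark bands that survive effective depletion as probably nonspecific. Until then, give only apparent sizes.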